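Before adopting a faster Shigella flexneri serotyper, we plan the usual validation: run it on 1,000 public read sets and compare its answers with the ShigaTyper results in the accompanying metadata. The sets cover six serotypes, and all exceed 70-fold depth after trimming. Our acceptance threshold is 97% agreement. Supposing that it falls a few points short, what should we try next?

People usually blame low coverage first, but at that depth I wouldn't.

Notice instead that you will have run only one side of this comparison. The other side is a record of a calculation made under conditions you didn't control. When such a record doesn't reproduce, the discrepancy is silently added to the new method's error count.

In your case, the metadata could pull a good serotyper under 97% and lead you to reject it. I don't know that ShigaTyper results drift like this. With Salmonella, though, stored and local SeqSero2 calls can disagree about 5% of the time, mostly toward a single serovar, and a gap that size would decide your validation. That figure rests on limited evidence. Versions, settings or input type might be responsible, but no cause is established.

Your next step is therefore to run ShigaTyper yourself on all 1,000, since its deposited answers and its local answers may be different things. Calculate all three pairwise agreements, and list conflicts by alternative serotype. If the metadata are the problem, the two local runs should agree better with each other than either does with the stored column.

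Agreement alone won't tell you who is right. After removing likely mixtures, examine the O-antigen modification genes that separate the disputed types, checking that they are present and intact, and build trees with confirmed references. Cluster cgMLST profiles and gene content as well. Avoid borrowing the nearest cgMLST reference's serotype, which can give an antigenically different relative the original name. Relabel where local calls, antigen genes and clustering concur, then recalculate concordance with and without the groups still in doubt.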